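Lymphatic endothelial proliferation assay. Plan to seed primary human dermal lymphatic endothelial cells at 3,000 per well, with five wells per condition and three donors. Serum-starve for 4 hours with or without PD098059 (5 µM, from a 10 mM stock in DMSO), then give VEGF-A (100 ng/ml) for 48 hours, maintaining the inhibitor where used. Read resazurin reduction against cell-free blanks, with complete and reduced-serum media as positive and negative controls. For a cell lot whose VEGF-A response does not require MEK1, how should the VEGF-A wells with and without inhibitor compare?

PD098059 prevents activation of MEK1, and less potently MEK2, and so reduces signalling to ERK1/2. Resazurin reduction reflects the total metabolic activity of the living cells in each well, which over 48 hours serves as a reasonable measure of cell number. If VEGF-A drives growth in this lot by routes that do not need MEK1, inhibiting that kinase leaves the response in place.

The inhibitor wells also receive DMSO, which could produce a misleading drop if there were enough to slow primary cells over the 52 hours of exposure. Going from 10 mM to 5 µM is a 2,000-fold dilution, giving 0.05% DMSO. That is half the 0.1% routinely tolerated by endothelial cultures, and too little to make an appreciable dent in a growth factor response. The solvent does not change the prediction. The inhibitor concentration is itself modest, so general toxicity is not expected either.

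For the analysis, subtract the cell-free blanks, average the five wells for each condition, and express each mean relative to the same donor's reduced-serum control. Complete medium should give a clearly higher signal than reduced serum, confirming that the cells can grow and that the assay detects it. VEGF-A alone should also rise above reduced serum, usually by less than complete medium does. Compare the two VEGF-A conditions within each donor, treating the three donors as the biological replicates, since the size of the response may differ considerably between them.

For a lot whose response does not require MEK1, the VEGF-A wells should give about the same resazurin signal with and without PD098059. Both should stand above the reduced-serum control by a similar margin, with a ratio of inhibited to uninhibited signal close to 1, within ordinary well-to-well variation.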